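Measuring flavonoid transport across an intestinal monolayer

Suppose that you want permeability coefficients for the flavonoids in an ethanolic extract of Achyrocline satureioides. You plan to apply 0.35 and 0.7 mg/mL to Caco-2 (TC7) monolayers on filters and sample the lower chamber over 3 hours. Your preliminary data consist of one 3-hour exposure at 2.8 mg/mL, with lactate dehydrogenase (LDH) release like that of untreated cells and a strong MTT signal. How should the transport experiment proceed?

A permeability coefficient describes healthy epithelium only if the cells stay intact, and these data do not establish that. On TC7 cells, this extract gives a bell-shaped LDH curve. A high, precipitating dose looks harmless, while doses four to eight times lower cause as much leakage as a mild detergent. The 3-hour MTT signal stays high despite the damage.

First expose monolayers for 3 hours to a twofold series from 0.044 to 2.8 mg/mL, using phenol red-free medium and constant ethanol. Include medium-only, vehicle and full-lysis controls, and calculate percentage release as 100 × (treated − vehicle) / (lysis − vehicle).

The cause of the reversal is unknown, so also add each dilution, and vehicle alone, to equal portions of cell lysate. If the extract lowers that LDH signal, use dye exclusion instead. Estimate precipitation from the loss of absorbance at 370 nm after spinning cell-free mixtures for 4 minutes at low speed.

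Read upward to the first dose exceeding 10% release, extending the series downward if the lowest fails. Measure transport only at tested doses below that failure, and record LDH from the transport wells too.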